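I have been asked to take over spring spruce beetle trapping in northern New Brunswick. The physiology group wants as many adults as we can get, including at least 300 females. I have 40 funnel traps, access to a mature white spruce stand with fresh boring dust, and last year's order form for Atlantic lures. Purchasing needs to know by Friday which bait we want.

Reordering is tempting, but the name Atlantic doesn't tell me whether the contents match our beetles. I should start from their own pheromone production. Eastern profiles point to MCOL and seudenol with spruce terpenes, leaving out frontalin, and I'd expect that to catch several times more, perhaps tenfold.

The evidence is slim, so I'll check it here. I'll order that blend, that blend plus frontalin, and the Atlantic and Rocky Mountain lures, all with identical terpenes. Without the second treatment, I couldn't separate omitting frontalin from combining MCOL with seudenol.

Four lures give me ten randomized blocks, with traps at least 15 m apart. If a bear takes a cup, that date goes for the whole block. I'll total by species and sex, fit count ~ lure + (1 | block) with Poisson errors, check overdispersion, and then run the likelihood ratio test and Tukey contrasts.

Females may be only a quarter of the catch, so my trap requirement is 300 divided by females per trap. I also need microscope time to remove larch beetles and count Thanasimus.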